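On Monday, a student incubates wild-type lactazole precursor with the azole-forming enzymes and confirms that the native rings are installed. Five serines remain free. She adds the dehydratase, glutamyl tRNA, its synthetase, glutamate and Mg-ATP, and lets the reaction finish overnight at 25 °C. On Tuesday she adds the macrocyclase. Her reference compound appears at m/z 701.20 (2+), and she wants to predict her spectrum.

**How many serines are dehydrated by Tuesday morning?**
All five are, removing about 90 Da. Native lactazole needs only four dehydrations, but without ring closure even the normally spared serine has time to react. The azoles do not prevent this.

**Which product ion should dominate?**
Dha4-lactazole should dominate, at 701.20 − 9.005, or about 692.20. She should extract this alongside 701.20 and 710.21.

**What if she had added the macrocyclase with the dehydratase?**
The error would reverse. One normally dehydrated serine would remain, giving mainly the +18 Da product at 710.21.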